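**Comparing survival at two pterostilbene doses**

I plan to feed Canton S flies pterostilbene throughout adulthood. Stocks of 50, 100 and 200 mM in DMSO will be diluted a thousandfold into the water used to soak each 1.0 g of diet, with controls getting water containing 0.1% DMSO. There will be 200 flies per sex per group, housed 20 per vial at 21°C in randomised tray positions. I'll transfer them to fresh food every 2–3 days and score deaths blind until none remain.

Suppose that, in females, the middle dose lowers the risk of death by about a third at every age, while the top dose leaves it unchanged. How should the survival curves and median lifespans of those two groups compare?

I need to translate a change in risk into a change in time. If the top dose leaves mortality unchanged, its curve is the control curve. Multiplying the hazard by two-thirds at every age makes middle-dose survival equal to top-dose survival raised to the power of two-thirds. When half the top-dose females are alive, about 63% of the middle-dose females will be, and when 10% remain, about 22% will.

Could the DMSO distort this? It can harm flies at higher concentrations, but 0.1% is low, and every group receives the same amount. Any small shift in baseline lifespan is therefore shared. To change the comparison, the solvent would have to interact strongly with one pterostilbene dose, which I have no reason to expect.

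I also wonder whether a third less risk could be mistaken for a much longer life. With constant mortality, it would raise the median by 50%, but fly mortality climbs roughly exponentially with age. In that case, the gain is the mortality doubling time multiplied by log₂(1.5), or about 0.58. Taking a rough doubling time of 7–12 days at 21°C, I get a gain of 4–7 days.

So I expect the 200 µM curve to overlap the control, apart from sampling noise, and the 100 µM curve to lie above both. The curves will start together on the early plateau, separate most clearly during the main die-off, and approach zero without systematically crossing. The middle-dose curve will look like a similarly shaped curve shifted to the right, with a median roughly 4–7 days longer, or about 5–10% if control females live around 70–80 days. With 200 females per group, that difference should usually be detectable, and scoring every 2–3 days is adequate.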